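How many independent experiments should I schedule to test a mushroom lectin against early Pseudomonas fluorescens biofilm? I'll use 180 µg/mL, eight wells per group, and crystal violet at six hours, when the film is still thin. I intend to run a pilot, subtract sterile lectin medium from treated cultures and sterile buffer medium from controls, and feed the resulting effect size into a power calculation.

Your effect size will contain a term measured outside the cultures, namely the gap between two blanks. If such a term doesn't apply inside the samples, it shifts every repeat in the same direction, and replication just makes the wrong answer more precise.

Here that term is the lectin's own staining, probably from protein adsorbed to the plate. Should less of it occur among bacteria, the pilot would show an inflated or wholly artificial reduction. You would schedule too few experiments to detect a modest real effect, yet might reproduce the artefact convincingly.

Protein can give more crystal violet staining in sterile medium than in a culture, so its blank can turn no change into apparent inhibition. Nobody knows how common this is, so keep all four groups on every plate and plot them before correcting anything.

Blank both cultures on sterile buffer medium. Average the eight wells, and obtain one difference, D, treated minus control, per experiment. Repeat the pilot on several days, and base your sample size on the variation in D and the smallest change you care about. Separately report I, sterile lectin minus sterile buffer. If anywhere from none to all of that interference persists in cultures, the true effect lies between D − I and D, apart from sampling error. More repeats won't close that interval, so if it spans conclusions you need to distinguish, reserve some days for microscopy.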